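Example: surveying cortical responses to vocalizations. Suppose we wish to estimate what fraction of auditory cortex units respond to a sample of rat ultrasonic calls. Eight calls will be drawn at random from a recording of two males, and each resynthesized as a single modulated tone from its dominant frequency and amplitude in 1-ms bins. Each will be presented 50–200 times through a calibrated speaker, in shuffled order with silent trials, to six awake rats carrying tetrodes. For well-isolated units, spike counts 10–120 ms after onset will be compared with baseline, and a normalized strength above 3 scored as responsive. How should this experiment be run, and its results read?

What this readout registers is a rise in spiking shortly after a sound begins. A neuron driven by any ultrasound of the right frequency will count, which is appropriate, because I am asking how many units respond to these calls and making no claim that they recognize them.

Could resynthesis recruit neurons that the originals would not? It would have to add appreciable energy at new frequencies or substantially sharpen the onsets. Rat ultrasonic calls are already close to single modulated whistles, and 1-ms tracking preserves their contour and envelope well. With continuous phase and smooth interpolation, the process mainly removes noise and weak harmonics. Removing noise could unmask a few marginal responses, but I would not expect a large new population.

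Next I imagine that no unit responds at all. Chance fluctuations, or movement in an awake rat, could still push some over threshold. If the score behaves like a z-score, a cutoff of 3 across eight calls passes roughly 1% of units, perhaps a few percent with sparse or bursty firing. That matters only if the observed fraction is similarly small. Shuffling keeps spontaneous behaviour from lining up with particular calls, and the silent trials let me measure the false-positive rate directly.

I would run the experiment as planned, checking the playback with an ultrasonic microphone, leaving enough time between calls for firing to recover, and using comparable repeat counts across units. I would report the fraction of all well-isolated units exceeding 3 for at least one call, along with the fraction for each call and each rat, and the same analysis applied to silent trials. A fraction clearly above the silent rate is a sound estimate of how many sampled units are excited by these eight calls, at this level and within 10–120 ms of onset.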